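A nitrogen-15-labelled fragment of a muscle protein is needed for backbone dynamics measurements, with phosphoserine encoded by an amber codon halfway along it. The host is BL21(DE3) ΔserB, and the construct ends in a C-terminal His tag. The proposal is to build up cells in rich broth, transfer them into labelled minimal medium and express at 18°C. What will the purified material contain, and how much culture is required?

A ribosome reaching the amber codon has three main outcomes. It inserts phosphoserine at rate p, accepts a near-cognate tRNA at rate n, or terminates at rate t. The full-length share is (p + n)/(p + n + t), and the phosphorylated share of those chains, before any hydrolysis, is p/(p + n).

When release factor 1 is deleted, termination nearly vanishes. Ribosomes short of phosphoseryl-tRNA wait until misreading lets them continue, so yield can stay high while fidelity collapses. Such hosts call for dilute, warm growth in complete labelled medium.

BL21(DE3) ΔserB retains release factor 1. Ribosomes that fail to insert phosphoserine here mostly terminate, and the resulting fragments never acquire the C-terminal tag. Failure therefore mainly costs yield, and the nickel column discards the fragments.

The proposed dense transfer and 18°C expression can go ahead. Confirm the product routinely by Phos-tag and mass spectrometry, taking the phosphorylated fraction f as shifted intensity over the sum of both bands. For a required mass M, purified yield per litre Y and subsequent recovery R, grow M/(Y × f × R) litres.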